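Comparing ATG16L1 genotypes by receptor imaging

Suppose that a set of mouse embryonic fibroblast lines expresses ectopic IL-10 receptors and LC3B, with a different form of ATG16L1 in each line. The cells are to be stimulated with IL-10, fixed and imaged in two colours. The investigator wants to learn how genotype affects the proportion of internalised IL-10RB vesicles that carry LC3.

Stimulation alone produces too little overlap for a useful comparison. Prior exposure to bafilomycin A1 makes overlap substantial in cells with full-length ATG16L1, while cells lacking its WD40 domain show less. Every line should therefore receive the drug before the cytokine. A reasonable starting schedule is 75–100 nM for one to two hours, followed by 50 ng/ml IL-10 for 30 minutes in the drug's continued presence. Confirm that the schedule distinguishes full-length from WD40-deleted cells, then compare the remaining genotypes. Because the measurement describes treated cells, report it as "overlap under bafilomycin".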